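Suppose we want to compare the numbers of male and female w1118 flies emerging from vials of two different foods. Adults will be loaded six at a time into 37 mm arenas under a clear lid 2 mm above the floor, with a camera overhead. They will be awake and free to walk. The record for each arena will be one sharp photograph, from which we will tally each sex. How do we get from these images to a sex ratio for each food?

Start with what produces the numbers. Each fly that emerges is loaded once, appears in one photograph and adds one to either the male tally or the female tally. Its position and direction of travel enter neither total.

Now consider where the lid could matter. In groups of young, mated w1118 flies, a 2 mm ceiling changes walking relative to 3 mm, and changes it more in females. A comparison of movement between the sexes would therefore call for 3 mm. Here, however, the record is a still photograph used for counting. A female that takes a winding path still counts as one female, and there are no tracks whose identities could be exchanged.

The ordinary calculation follows. Add the counts across all photographs from a vial, then calculate the female fraction as females divided by the sum of females and males. Compare foods using vials as replicates. The shallow space helps by limiting overlaps and holding flies near the plane of focus, so keep the 2 mm lid and count as planned.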